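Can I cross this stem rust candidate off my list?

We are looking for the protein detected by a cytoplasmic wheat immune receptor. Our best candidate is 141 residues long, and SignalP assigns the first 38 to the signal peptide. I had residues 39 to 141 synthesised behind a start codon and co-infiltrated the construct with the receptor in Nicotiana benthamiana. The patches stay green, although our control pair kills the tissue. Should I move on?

Thirty-eight residues is unusually long for a signal peptide, so your cut may have removed residues needed for stability or recognition. Keeping just four more can restore a strong response. Get the entire spliced coding sequence and compare proteins starting at residues 1, 21, 27, 33 and 39, giving each truncation a start codon. Use one vector, with and without the receptor. Don't simply switch to full length, because some effectors work only once trimmed. Repeatable, receptor-dependent necrosis from any version is evidence of recognition.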